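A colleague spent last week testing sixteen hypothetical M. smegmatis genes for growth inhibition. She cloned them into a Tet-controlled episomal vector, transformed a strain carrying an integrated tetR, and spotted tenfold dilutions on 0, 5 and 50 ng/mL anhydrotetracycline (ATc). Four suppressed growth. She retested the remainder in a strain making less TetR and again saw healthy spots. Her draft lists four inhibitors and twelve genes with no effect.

The four positives stand if they repeat, but the twelve negatives are premature. Both hosts contained TetR, and ATc does not always overcome even a reduced supply. Some proteins may never have reached an inhibitory concentration.

She should electroporate all sixteen constructs into cells with no TetR, where failure to obtain colonies is itself the more sensitive readout. She needs equal DNA amounts, one cell batch, and controls consisting of empty vector, a known inhibitor and no DNA. Parallel transformations of uninduced TetR cells will expose bad preparations.

After selective plating of dilutions, each score is the construct's colonies per microgram over empty vector's in that host. Scores below about 0.01 in independent experiments indicate inhibition, although they cannot separate killing from arrest. A tenfold reduction is insufficient. The cutoff is only lightly tested, so she should tune it to her variability and redo borderline constructs.

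Her revision should accept either assay's reproducible positives. Genes that behave normally in both can be called non-inhibitory at the expression achieved, after sequencing excludes promoter or insert mutations in the repressor-free transformants.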